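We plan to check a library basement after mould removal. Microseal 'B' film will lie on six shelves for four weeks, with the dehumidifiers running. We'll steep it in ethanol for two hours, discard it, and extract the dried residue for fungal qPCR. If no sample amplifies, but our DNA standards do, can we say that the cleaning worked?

Your standards join the procedure after the samples have been parted from their collector. A control vouches only for the steps it goes through, so any earlier loss can pass for a true negative.

Here the unwatched step is the ethanol treatment, which can erase the signal from spore-laden film by a mechanism still unexplained. A mouldy basement could give exactly the result you describe, so you couldn't declare it clean.

Skip the ethanol and bead-beat the film. Its adhesive tolerates this, and recovery is comparable to that from spores pipetted directly. Use a loosely folded 3 × 1 cm piece in a PowerSoil Pro tube with 800 µL of lysis buffer, giving two sets of three 45-second cycles at 4.5 m/s, each followed by ice. Indoor catches can be small, so also dry tenfold spore dilutions onto film and process them identically, along with unused film. Report any negative as below the lowest load that consistently amplifies.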